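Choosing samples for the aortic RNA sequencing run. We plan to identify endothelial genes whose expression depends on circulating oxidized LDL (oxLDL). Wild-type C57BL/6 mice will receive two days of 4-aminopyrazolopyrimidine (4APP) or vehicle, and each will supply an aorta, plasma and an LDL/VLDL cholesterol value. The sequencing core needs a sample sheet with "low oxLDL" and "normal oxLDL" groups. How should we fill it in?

1. Label samples by treatment for now. In these mice, 4APP halves LDL/VLDL cholesterol, but their isolated LDL is nearly twice as oxidized per unit of protein. By inference, total oxLDL barely moves, so grouping by cholesterol could yield a gene list unrelated to oxLDL.

2. Protect the plasma with antioxidant at collection, because oxidation in the tube would distort the comparison.

3. Assay equal plasma volumes, capturing apolipoprotein B (apoB) and detecting oxidized phospholipids with the E06 antibody. Dilute all samples equally into the linear range, since saturated capture reports only oxidation per particle.

4. Try signal per plasma volume first as the criterion for "low oxLDL." Do not divide by apoB, which would remove the information about how much LDL circulates.

5. Express both signal and cholesterol relative to vehicle. A clearly smaller drop in signal means that cholesterol exaggerates the depletion.

6. Unless the plasma signal supports a fall in oxLDL, submit and interpret the run simply as 4APP versus vehicle.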